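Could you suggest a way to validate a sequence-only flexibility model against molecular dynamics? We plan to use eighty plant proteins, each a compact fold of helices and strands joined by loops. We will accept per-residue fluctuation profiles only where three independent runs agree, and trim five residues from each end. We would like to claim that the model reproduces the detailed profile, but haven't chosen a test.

Most people would ask first about sampling, which your requirement for agreement between runs reasonably covers.

I would look instead at how much of the profile can be guessed from a crude label. Wherever a measurement differs between a few recognisable kinds of item, a model gets credit for knowing the kinds, and an overall score doesn't distinguish that from knowing the detail.

Your kinds are loops, strands and helices, and trimming the ends leaves them all in place. In NMR ensembles, loops vary enough that established disorder and B-factor predictors may show no clear advantage over those labels. I suspect the same of simulated fluctuations. If so, a convincing correlation would lead you to claim detail that the model doesn't have.

To find out, make it compete with a rule that ranks coil above strand above helix. Predict secondary structure with PSIPRED, so that both competitors see only sequence, and give those classes 3, 2 and 1 respectively. That order suits NMR ensembles, and you can compare all six on your training proteins before fixing it. Calculate Spearman correlations protein by protein, averaging tied ranks. Report both medians, the median paired difference and a Wilcoxon signed-rank test, since a higher median alone can be chance.

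Finally, score CABSflex from each starting structure as a practical upper reference. Expect about 0.7 against small-protein NMR ensembles, but use the value you obtain against your trajectories.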